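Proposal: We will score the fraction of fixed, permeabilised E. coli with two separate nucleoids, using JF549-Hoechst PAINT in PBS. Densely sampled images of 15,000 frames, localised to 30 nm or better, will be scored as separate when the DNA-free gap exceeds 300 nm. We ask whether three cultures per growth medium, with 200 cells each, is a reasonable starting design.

Review: The imaging solution is a default one, and even when blinking doesn't depend on it, brightness can, probably through the dye's surroundings. These probes do give more photons in Tris with cysteamine, without much change in binding time, so PBS will cost some precision.

That loss matters when the feature approaches the localisation error in size. Your criterion is at least ten times the error, and the images are densely sampled. Sharpening each position by several nanometres would leave the scored fractions essentially unchanged.

Keep PBS and proceed with three cultures. With 200 cells, the sampling standard error is at most about 3.5 percentage points per culture. Score blind, and treat each culture as one replicate when comparing growth media.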